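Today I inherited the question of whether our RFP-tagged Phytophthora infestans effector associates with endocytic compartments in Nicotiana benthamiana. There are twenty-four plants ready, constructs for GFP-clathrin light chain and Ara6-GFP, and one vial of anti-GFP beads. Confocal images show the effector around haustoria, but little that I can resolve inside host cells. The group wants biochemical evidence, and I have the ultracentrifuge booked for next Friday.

My biggest decision is which pellet goes onto the beads, and the 30,000 × g pellet gets priority. Discarding it to chase small coated vesicles could cost me most of the recoverable effector. Plant clathrin lingers as far as the early endosome, which probably explains why the useful compartments sediment so soon.

First, I will express the two baits in separate plants, inoculate densely and harvest after three to four days, since few vesicles will carry effector.

Next, I will homogenize without detergent, remove debris and spin at 30,000 × g. That supernatant then goes to 100,000 × g. I will resuspend each pellet, still without detergent, and give each its own anti-GFP capture. If beads run short, the slower pellet comes first.

Then I will blot eluates representing equal tissue and compare both total effector and effector divided by captured bait. Those values decide the fraction for later work. Crude pellets can both contain bait and effector, with some effector perhaps in the pathogen's own vesicles. Endosomal markers will not decide it either, as both captures recover them.

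I need four controls. A similarly tagged secreted protein that stays outside host cells should be missing from eluates, even if it pellets. Endoplasmic reticulum, Golgi and chloroplast markers should disappear on capture, although spins and sucrose gradients retain them. Effector expressed in the host cytoplasm without its signal peptide should come down with a known partner but neither bait, arguing against direct binding. Finally, fluorescent puncta should stain with FM4-64 and disperse in Triton X-100 while the bait protein remains.

Support for the slower pellet is mostly qualitative and covers few effectors, so my own comparison matters. I will report any co-purification as association. To say that the effector is inside vesicles, I would need something more, such as protease protection.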